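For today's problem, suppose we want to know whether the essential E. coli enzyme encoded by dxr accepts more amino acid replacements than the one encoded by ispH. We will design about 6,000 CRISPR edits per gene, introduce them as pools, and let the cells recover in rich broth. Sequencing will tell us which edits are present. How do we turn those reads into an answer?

You might count whatever appears after recovery. But being present then does not mean an edit will last. Some disappear with continued growth, and some libraries lose more than others, so the gene that leads early could trail later. Spare enzyme capacity might delay the harm, though that is only a possible explanation.

So our default is to grow both libraries for about 15 more generations. Dropout largely levels off by then for fabZ, lpxC and murA in strain SX43 in rich medium. Our genes are different, so we check that timing along the way.

First we build independent libraries to confirm agreement, sequence at recovery, and judge coverage from synonymous designs. We expand overnight, take generation zero, and start three cultures each. We hold OD600 at or below 0.5 and, assuming about 15% edited cells, move at least 4 × 10^7 cells per transfer. Adding up log2(final OD/starting OD) tells us when to sample at 5, 10 and 15 generations.

Next we count chromosomal reads carrying both the replacement and its silent edits, subsample to equal reads per variant, and plot the share of edits below ten reads over time. Known lethal edits still falling would send us to longer growth. Many vanishing synonymous edits would send us to check depth and bottlenecks.

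Our answer for each gene is the number of edits with a mean endpoint count above zero, divided by the number designed. To spot struggling survivors, take variants with five or more starting reads, fit log frequency against generations with inverse Poisson variance weights, and subtract the modal slope. Flag those at least two standard deviations below zero, and rebuild any surprising survivor individually.

Remember that a missing variant may be alive but slow, and that this usable endpoint is not established as a more accurate test of viability. We compare the enzymes at generation 15 and state how far each has fallen since recovery.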